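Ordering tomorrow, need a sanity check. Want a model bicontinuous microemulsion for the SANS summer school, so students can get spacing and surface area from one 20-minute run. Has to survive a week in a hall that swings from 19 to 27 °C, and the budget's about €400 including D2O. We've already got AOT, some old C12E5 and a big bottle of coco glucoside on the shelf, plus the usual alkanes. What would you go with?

I'd use the coco glucoside with D2O, octane and 1-hexanol as cosurfactant. Glucoside microemulsions barely respond to temperature, because the alcohol sets the curvature. C12E5 alone has too narrow a window for your hall, and AOT with brine also drifts with temperature.

Order 100 g of D2O, which should leave room in the budget, and a small bottle of hexanol. Technical glucoside varies, so treat these amounts as starting points:

1. Freeze-dry some glucoside if you can. It usually comes about half water and quite alkaline, so neutralise it first. Used as supplied, it still works, but count its H2O in the composition and expect roughly half the signal.
2. For a trial, mix 1.5 g of solids, 4.7 g of D2O containing 1% NaCl, and 3.0 g of octane, giving about equal water and oil volumes. The salt screens charged impurities. Scout with H2O at the same volume, then fine-tune in D2O.
3. Add hexanol in 25 to 50 µL steps, expecting to need roughly 0.4 to 1 g. Aim for the middle of the clear, runny range that is dark between crossed polarisers. If it always gives three phases, add surfactant. If it's birefringent, use a little less surfactant or adjust the alcohol.
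4. Hold sealed portions at 17 and 29 °C for several days, then make one batch for the whole school.
5. Fill 1 mm cells with tight PTFE stoppers, mark the levels and keep spares, since evaporation is the main risk.

Expect a spacing of very roughly 100 to 200 Å. Cover about 0.01 to 0.4 Å⁻¹, giving most of the time to high q if you need two settings. Students can fit Teubner-Strey for spacing and use the Porod constant over the invariant for area. Have them call that area apparent, since sugar headgroups probably add high-q scattering that can inflate it. Check beforehand that the tail gives a Porod plateau once background and roughness are allowed for, and have students compare their area with the geometric estimate for equal volumes, about 3.5 divided by the repeat spacing.

If you can get a thermostatted holder, C12E5/D2O/octane near 30 °C is better for Porod analysis and comparison with the literature, but recheck its phase boundaries, because old C12E5 oxidises.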